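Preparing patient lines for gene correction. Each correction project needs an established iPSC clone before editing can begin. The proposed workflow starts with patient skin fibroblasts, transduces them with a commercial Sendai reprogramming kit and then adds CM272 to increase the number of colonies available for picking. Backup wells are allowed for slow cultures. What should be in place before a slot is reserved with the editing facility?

Editable clones come from colonies whose yield depends on vector and additive together. In human fibroblasts, CM272 roughly triples that yield with inducible lentivirus, but leaves no colonies when added after Sendai transduction.

1. Delete CM272 from the Sendai workflow. The kit is efficient alone, whereas treated backup wells would be empty too.
2. To retain the drug, change to episomal plasmids, where it also helps, or to inducible lentivirus if integration is acceptable.
3. Expand clones from the chosen route, because editing needs established lines, and then reserve the slot.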